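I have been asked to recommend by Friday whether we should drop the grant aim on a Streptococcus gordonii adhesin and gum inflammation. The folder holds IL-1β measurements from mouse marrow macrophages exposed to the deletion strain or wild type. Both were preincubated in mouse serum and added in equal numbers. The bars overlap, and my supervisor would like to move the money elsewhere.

Dropping the aim assumes those cells received equivalent doses, yet I only know what was pipetted. If serum coating sent more mutant inside, a weaker stimulus could have reached the same total.

Would simply omitting serum settle it? No, because opsonization also changes signaling and sometimes suppresses IL-1β. Nor can I assume that ingestion matters. The evidence is mixed even for Group A Streptococcus, so I must check our own system.

I will request both strains, coated and uncoated, across several inocula. After a spin, 30 minutes of feeding, and an hour in antibiotics that kill both, we will wash, lyse, and plate. Recovered counts over input counts will give the fraction ingested, with differential staining to catch rapidly killed cocci. Duplicate wells will provide later cytokine and survival.

My recommendation will rest on IL-1β at matching intracellular counts. If the mutant falls short there, the aim stays. If ingestion, survival, and release all agree, moving the money is defensible, although redundancy remains possible. Friday's memo will say that these bars cannot yet decide it.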